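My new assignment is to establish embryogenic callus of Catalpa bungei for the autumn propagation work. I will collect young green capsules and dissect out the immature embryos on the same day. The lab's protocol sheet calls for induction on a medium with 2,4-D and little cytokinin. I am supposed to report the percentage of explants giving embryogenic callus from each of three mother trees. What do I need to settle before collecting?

The species makes me pause over the medium. Mature C. bungei embryos, at least in one seed family, give only brown callus on 2,4-D with little cytokinin, and it dies on prolonged subculture. For those I would use benzyladenine with a little naphthaleneacetic acid. My embryos will be immature, though, and 2,4-D induction already works at that stage. The sheet suits my material.

That leaves the ordinary work of doing it consistently.

First, I will prepare the induction medium exactly as written, with enough from one batch for all three trees. That keeps differences between batches out of the comparison.

Second, I will label the capsules by tree and collection date, and aim for the same developmental stage from each. Otherwise, a difference in embryo age could look like a difference between mothers.

Third, I will surface-sterilize the capsules, open them in the flow hood, and lift out the embryos without crushing them or letting them dry. I will note their size and spread each tree's embryos over several plates, so that one contaminated dish cannot ruin a whole sample.

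Fourth, I will incubate at the temperature and lighting on the sheet, mix the trees' plates across the shelf, and transfer everything on the same schedule.

Fifth, I will examine the cultures under the dissecting microscope and record embryogenic callus separately from other callus. For each tree, I will divide the number of explants with embryogenic callus by the number of uncontaminated explants and multiply by 100. Contamination losses will get their own column.

Finally, I will move some of the embryogenic tissue to the protocol's embryo development medium to confirm my scoring, and maintain the rest as labeled lines for autumn.

I will make up the usual 2,4-D medium this week and book the collection.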